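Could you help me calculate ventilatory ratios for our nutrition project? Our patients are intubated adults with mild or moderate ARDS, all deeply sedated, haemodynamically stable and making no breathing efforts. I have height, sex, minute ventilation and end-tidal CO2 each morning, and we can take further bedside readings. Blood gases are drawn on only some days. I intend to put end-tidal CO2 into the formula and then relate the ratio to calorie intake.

The ratio is proportional to arterial PCO2, so get that input right first. In ARDS, ordinary end-tidal CO2 runs roughly 10 mm Hg low, which would shrink your ratios by a fifth to a quarter. Adding a constant falls short because the gap widens with hypercapnia.

Measure after a long inspiratory hold and a long expiration instead. Together they remove essentially the whole average gap, probably because alveolar gas mixes and approaches venous PCO2, and slow units have time to empty.

1. Have the clinician confirm that the patient is stable, passive and able to tolerate a pause. Record ordinary end-tidal CO2 and minute ventilation.
2. Just before measuring, set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2, giving a 4-second expiration. Leave inspired oxygen unchanged.
3. Hold at end-inspiration for 10 seconds.
4. Release, and read PCO2 at the end of the first exhalation. Check for a plateau and inspect the flow trace, since efforts can lower the reading.
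5. Restore the previous settings. Do not average immediate repeats, because one hold may affect the next.
6. Use the reading as your PaCO2 estimate, with no dead-space correction. Expect it to be 1–2 mm Hg high on average, with individual errors of about 6.5 either side of that.
7. Calculate ventilatory ratio = (minute ventilation in mL/min × PaCO2)/(predicted body weight in kg × 100 × 37.5), using the ventilation from step 1.

The evidence is thin and, for ARDS, confined to COVID-19. When a gas is due, draw it just before the hold. Calculate the mean difference ±1.96 standard deviations for both ordinary and post-hold readings. Account for repeated measurements within patients here and in your calorie analysis.

Use blood gases when tight control matters, and in severe ARDS, hypocapnia, instability or brain injury, where this approach is unvalidated.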